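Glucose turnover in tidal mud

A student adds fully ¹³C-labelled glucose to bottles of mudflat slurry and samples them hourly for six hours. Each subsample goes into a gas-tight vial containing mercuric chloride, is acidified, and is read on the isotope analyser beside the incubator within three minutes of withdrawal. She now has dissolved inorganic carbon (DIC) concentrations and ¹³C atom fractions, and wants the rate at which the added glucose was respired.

An ordinary regression serves here. Calculate excess ¹³C as [DIC] × (sample atom fraction − natural atom fraction) and fit it against time, accounting for withdrawals, headspace CO₂ and slurry dilution.

More care is needed when vials wait for analysis, because cells can survive mercuric chloride and keep respiring leftover label. Stored vials must be checked against substrate loss measured in paired frozen aliquots. These vials, however, were read within three minutes, leaving no appreciable time for extra ¹³CO₂ to form. The student can report her slope without that check.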